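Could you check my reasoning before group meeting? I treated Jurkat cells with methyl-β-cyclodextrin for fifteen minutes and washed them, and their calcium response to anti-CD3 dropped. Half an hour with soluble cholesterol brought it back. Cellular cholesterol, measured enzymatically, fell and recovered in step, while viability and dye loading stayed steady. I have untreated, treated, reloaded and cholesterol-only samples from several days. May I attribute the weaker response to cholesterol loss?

Yes, you may. Add-back is ambiguous when the inhibitor is 25-hydroxycholesterol, because cholesterol can switch the repressed SREBP-2 targets back on and so undo the treatment itself. You extracted cholesterol physically, washed away the extracting agent and confirmed both loss and replacement, so there is no oxysterol repression to undo.

Proceed as planned. Subtract the baseline from each calcium peak, divide by the same day's untreated response, and compare extracted with reloaded samples, paired by day. Show the cholesterol-only control alongside, and report that cholesterol removal reversibly weakened signalling.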